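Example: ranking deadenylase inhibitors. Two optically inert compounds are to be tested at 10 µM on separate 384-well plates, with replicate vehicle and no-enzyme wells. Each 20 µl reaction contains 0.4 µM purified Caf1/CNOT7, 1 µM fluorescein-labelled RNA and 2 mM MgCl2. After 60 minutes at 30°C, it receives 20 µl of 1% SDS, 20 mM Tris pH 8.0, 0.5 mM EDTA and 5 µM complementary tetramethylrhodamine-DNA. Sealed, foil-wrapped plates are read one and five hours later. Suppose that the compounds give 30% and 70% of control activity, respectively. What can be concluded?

The first compound is the stronger inhibitor at 10 µM, giving 70% inhibition against 30% for the second.

Could the four-hour gap between readings create that difference? It would require substantial change after stopping. The EDTA is too dilute to bind all the magnesium, but the final 0.5% SDS denatures the enzyme. RNA paired with DNA is stable for hours at pH 8 and room temperature, while the seal and foil prevent evaporation and bleaching. Each compound is also normalised to vehicle and no-enzyme wells that waited equally long on its own plate, cancelling any small shared drift. The plates are comparable, and the ranking stands.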